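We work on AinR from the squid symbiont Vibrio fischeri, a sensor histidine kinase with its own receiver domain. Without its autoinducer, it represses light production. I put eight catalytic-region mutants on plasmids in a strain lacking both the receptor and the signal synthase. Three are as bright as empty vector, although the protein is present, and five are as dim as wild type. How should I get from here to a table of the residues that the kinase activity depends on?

Put your effort into the five dim mutants. Repression can remain complete after a kinase has lost much of its activity, so they could include both healthy and badly damaged enzymes. More luminescence readings or blots won't separate the two, but a direct autophosphorylation assay can.

First replace the receiver's phosphoaccepting aspartate with alanine in the reference and every variant, so that phosphate cannot move onward. Purify these along with a negative control carrying alanine at the phosphoaccepting histidine.

Find the period over which the reference labels linearly with [γ-32P]ATP, since slow enzymes can catch up later. Sample equal amounts of each protein during that period, run SDS-PAGE, and quantify the autoradiograph and Coomassie stain. Do this at least three times. Then calculate:

Relative activity = variant slope / reference slope, using background-subtracted label per protein against time.

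Pick a cutoff beyond the scatter of reference preparations, with 0.5 as an arbitrary starting value. Dim mutants below it are "important, masked in vivo," and those above it are "unimportant under these conditions." Bright mutants below it are important. Bright mutants above it stay unresolved, as does anything whose confidence interval crosses it. Check weak proteins for aggregation by gel filtration.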